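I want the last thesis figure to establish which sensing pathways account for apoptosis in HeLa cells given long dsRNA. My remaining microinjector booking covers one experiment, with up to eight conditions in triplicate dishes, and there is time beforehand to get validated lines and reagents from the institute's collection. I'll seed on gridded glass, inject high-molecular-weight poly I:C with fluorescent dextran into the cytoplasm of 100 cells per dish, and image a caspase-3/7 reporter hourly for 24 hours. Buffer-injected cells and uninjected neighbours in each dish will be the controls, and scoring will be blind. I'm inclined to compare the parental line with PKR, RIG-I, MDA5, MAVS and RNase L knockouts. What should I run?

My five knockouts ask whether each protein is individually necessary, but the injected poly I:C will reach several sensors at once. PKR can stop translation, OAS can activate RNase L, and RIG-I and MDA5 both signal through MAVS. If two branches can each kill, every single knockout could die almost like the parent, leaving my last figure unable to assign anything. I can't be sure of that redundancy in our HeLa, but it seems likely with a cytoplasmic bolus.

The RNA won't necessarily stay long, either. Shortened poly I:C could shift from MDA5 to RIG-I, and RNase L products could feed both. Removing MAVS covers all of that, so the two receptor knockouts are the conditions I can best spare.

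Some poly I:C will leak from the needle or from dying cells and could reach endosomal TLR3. Would healthy neighbours really exclude that route in an injected cell? They show only that outside exposure alone doesn't kill. They cannot report RNA reaching endosomes within the injected cell, and their translation hasn't been stopped by PKR. TLR3 signals through TRIF to caspase 8, which short-lived cFLIP restrains, so a signal harmless next door could become lethal once protein synthesis stops. I can't tell whether that happens here, but cytosolic knockouts would hide it, because rescue by PKR loss would look like PKR acting alone.

I'll run parental cells, the PKR, TRIF, MAVS and RNase L singles, the PKR/TRIF double, a TLR3 knockout, and the PKR/RNase L/MAVS triple to cover cytosolic redundancy. I'll obtain or make and validate these before the booking, keeping injection, controls and blind scoring as planned. I'll compare whole death curves so that partial protection shows. Protection by both TLR3 and TRIF loss, with fuller rescue in the double than either single, would support an endosomal contribution alongside PKR.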